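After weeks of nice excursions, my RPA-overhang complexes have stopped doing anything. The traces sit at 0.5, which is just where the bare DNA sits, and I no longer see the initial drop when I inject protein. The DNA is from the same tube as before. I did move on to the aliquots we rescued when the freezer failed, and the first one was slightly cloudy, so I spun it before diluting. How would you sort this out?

The rescued RPA has most likely lost its activity. Cloudiness suggests it aggregated during the thaw, and spinning then removed much of the protein, leaving a supernatant that is dilute, inactive or both. With no initial drop and traces at the bare DNA value, you have essentially no binding.

The quickest test is to inject RPA that never saw the freezer failure, borrowed if necessary, into the same channel at your usual concentration. If the drop and excursions return, you have your answer. If none is available, E. coli SSB should change the FRET on an overhang of about 30 nucleotides or more, showing that delivery works and the DNA is accessible.

To see whether anything is salvageable, thaw another rescued aliquot on ice and run equal volumes from before and after spinning on SDS-PAGE, checking all three subunits. Measure the supernatant's concentration, then titrate it against your DNA by gel shift or on the slide, from about 1 to 100 nM. Good RPA binds a 30-nucleotide stretch at low nanomolar concentrations or below. If there is little protein but it binds normally, you can correct the concentration for pilot work. If there is plenty but it binds poorly, or RPA70 is degraded, discard the batch. I would use a fresh prep for any kinetics either way, since partly damaged protein can give misleading rates.

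Should good RPA fail too, suspect loss on the way to the DNA. Remake the buffers, checking the salt and adding fresh DTT, and dilute just before injection in low-binding tubes with 0.1 mg/mL BSA. Use a freshly passivated slide and confirm that the injection really exchanges the channel. The DNA is the last thing I'd replace, as it still gives its usual FRET.

Flash-freeze the next prep in single-use aliquots with about 10% glycerol and split them between two -80 °C freezers. Compare its dwell times with your earlier data before pooling results.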